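An assay undercounts whenever a positive result takes more than the process being studied.

Coral toxicity tests commonly recognise stress only once it causes bleaching, tissue loss, reduced photosynthesis or death. A solvent can leave all of these normal while making the coral eject its digestive filaments, for reasons still unknown.

Growth tests on chytrid fungi recognise survival only if spores also develop. Spores that added metal has kept alive in an inhibitor may remain arrested, and are mistaken for dead until moved to plain medium. The biology differs, but both negatives conceal a real response.

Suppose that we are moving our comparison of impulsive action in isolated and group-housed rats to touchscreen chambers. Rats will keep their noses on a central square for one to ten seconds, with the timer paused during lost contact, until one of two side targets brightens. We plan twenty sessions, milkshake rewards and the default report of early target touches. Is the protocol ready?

The report requires follow-through as well as a premature start, so it drops interrupted acts. Lifting off and returning is our unbleached coral or arrested spore, and omitting it could conceal a housing effect. Unlike the spores, it needs no recovery period to become visible, only logging.

In nose ports, such incomplete responses are several times commoner than completed ones and can reveal additional group differences. Screens may behave differently, so amend the protocol first:

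1. Log every loss and renewal of central contact.
2. Check pilot video, blind to housing, and set cutoffs separating real withdrawals from screen dropouts and disengagement.
3. Score quick pre-cue returns and early target touches as two main outcomes.
4. Divide each by trials, excluding correction trials.
5. Compare groups on both, separating short and long holds at a boundary fixed in advance.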